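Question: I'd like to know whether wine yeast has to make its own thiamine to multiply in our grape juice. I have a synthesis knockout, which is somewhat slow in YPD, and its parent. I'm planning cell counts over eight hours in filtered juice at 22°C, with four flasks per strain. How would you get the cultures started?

Best answer: Your measurement covers only a few divisions after a change of medium. Over such a span, living things often behave according to how they were kept beforehand. Immunologists meet this when washed natural killer cells make mice ill, probably through activation left over from culture.

For you, the leftover could be the vitamin. YPD contains thiamine, rinsing won't empty the cells, and a cofactor works repeatedly. Your knockout might match its parent even if the juice offers too little, and you would miss the requirement.

Slow growth in YPD doesn't exclude this, since a visibly deficient mutant may hold enough to divide normally for hours elsewhere. The evidence I know is bacterial, so check it in your yeast. Titrate thiamine in defined medium until yield falls but viability doesn't. Raise both strains at that level and with plenty, then put each into juice with and without extra thiamine. Sample beyond eight hours for a late plateau. If only the depleted knockout falters, and extra thiamine rescues it, stores were probably covering a need for synthesis.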